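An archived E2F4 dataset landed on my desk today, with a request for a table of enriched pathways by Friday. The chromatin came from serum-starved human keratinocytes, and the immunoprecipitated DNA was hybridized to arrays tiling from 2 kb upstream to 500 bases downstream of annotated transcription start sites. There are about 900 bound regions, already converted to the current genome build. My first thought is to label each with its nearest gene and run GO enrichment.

Would proximity misplace anything important? It does when many peaks occupy distant enhancers, which can reach past neighboring genes. For such data I'd use links from unextended enhancers and keep the nearest gene for every unlinked peak. But these arrays only measured sequence within 2 kb of start sites, so I have no distal peaks to reassign. Nearest-gene labels are appropriate. I'll run the enrichment as planned, use the genes represented on the array as my background, and describe the result as promoter binding.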